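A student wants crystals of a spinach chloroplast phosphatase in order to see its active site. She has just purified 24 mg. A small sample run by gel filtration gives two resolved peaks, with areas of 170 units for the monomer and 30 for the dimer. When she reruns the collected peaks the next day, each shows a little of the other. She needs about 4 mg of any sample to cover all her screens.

**Question 1. Is a full dimer screen beyond her reach?**

It may well be within reach. The dimer fraction is dimer area divided by the sum of both areas, or 30/200 = 0.15. That implies only 3.6 mg before losses, but it describes the day of purification. Resolved peaks mean that exchange is slow, so the sample may be far from equilibrium. A few days at 4 °C could make the dimer the larger peak.

**Question 2. Since each form produces the other, can she combine them?**

She should keep them apart. Slow exchange lets newly eluted pools enter drops as distinct samples, and only one may crystallize. It can lose that ability during refrigeration. Any waiting therefore belongs before the last column. The evidence is qualitative, comes from one protein and does not establish that mixtures fail, so she must test both forms herself.

**Question 3. What should she do, in order?**

She stores 8 to 12 mg at 4 °C and several mg/mL, because dilution favours monomer. She fractionates the remainder, excludes the valley, sets separate trays immediately and flash-freezes the excess in small aliquots.

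Every day for at least three days, she measures the stored portion's dimer fraction at a fixed concentration and injection volume. She checks for cleavage and disulfide links on reducing and nonreducing gels. A ratio that never moves, a growing void peak or falling recovery ends the wait early.

Otherwise, she prepares plates and fractionates at the plateau. She concentrates both pools and screens them at once, matching conditions, mg/mL and temperature.

She reruns each pool after one and three days. With exchange confirmed, all later trays get newly separated or promptly frozen protein, and she checks one thawed aliquot on the column. She labels trays with species and time since elution, keeps them for months, and retries any faltering hit with fresh protein before altering its recipe.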